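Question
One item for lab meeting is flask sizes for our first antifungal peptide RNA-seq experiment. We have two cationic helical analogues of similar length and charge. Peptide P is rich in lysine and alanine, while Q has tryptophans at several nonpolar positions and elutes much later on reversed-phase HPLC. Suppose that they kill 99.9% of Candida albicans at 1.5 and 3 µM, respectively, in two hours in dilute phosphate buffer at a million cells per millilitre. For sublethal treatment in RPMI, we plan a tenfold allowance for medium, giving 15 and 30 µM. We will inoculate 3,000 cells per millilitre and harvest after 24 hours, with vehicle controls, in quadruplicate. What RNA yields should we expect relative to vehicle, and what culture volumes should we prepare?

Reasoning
The tenfold allowance assumes that RPMI weakens both peptides equally. If so, both cultures would be partly inhibited and somewhat larger flasks would compensate. The compositions give reason to doubt this.

Dilute phosphate favours electrostatic binding, whereas RPMI contains roughly physiological salt and some divalent cations. P, rich in lysine and alanine, probably depends heavily on charge attraction and could lose far more than tenfold in potency. Q's tryptophans and late elution indicate stronger hydrophobic partitioning into membranes, which generally tolerates salt better. The ranking in buffer could therefore reverse, leaving 30 µM Q well above its lethal concentration.

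The inoculum pushes in the same direction. Using about 330 times fewer cells and ten times more peptide supplies roughly 3,300 times more peptide per cell. Potency does not scale in direct proportion, but there will be little biomass to soak up Q, and 99.9% killing would leave only three cells per millilitre.

Several things might rescue Q. Serum binding does not apply to plain RPMI. Adsorption to plastic is possible but cannot be relied upon to remove most of a 30 µM dose, and so few cells should initially supply little protease. Survivors could regrow, although erratically, and their RNA would describe recovery from killing. For P, any modest early delay would probably be obscured as the vehicle culture approaches its plateau.

The prediction is therefore a yield near vehicle for P and almost no usable RNA for Q, plausibly below one percent of vehicle. The direction is fairly likely, while the magnitude is uncertain. As a rough estimate from general yeast values, a few million cell equivalents per millilitre at a few tenths of a picogram each gives around ten micrograms from 10 mL of vehicle culture.

Prepare 10 mL per replicate in 50 mL flasks for all arms, without scaling up Q. Before committing those cultures, run one twofold dilution series of each peptide in RPMI at the actual inoculum for 24 hours, and choose doses giving similar mild inhibition. Expect Q's dose to fall and P's to rise.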